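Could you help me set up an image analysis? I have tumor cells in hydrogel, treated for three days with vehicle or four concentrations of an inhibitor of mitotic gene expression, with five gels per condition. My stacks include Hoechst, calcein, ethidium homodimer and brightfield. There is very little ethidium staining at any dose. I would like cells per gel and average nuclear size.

Most people would start by finding nuclei and growing cell outlines around them. With your treatment, that could discard the most affected cells. Such a drug can leave a cell with no Hoechst-visible nucleus and no ethidium signal, so your quiet dead-cell channel offers little reassurance.

Draw the outlines directly from calcein, with no nuclear seeds and no roundness requirement. Include ethidium-positive cells, flag brightfield-only bodies, and tabulate inseparable colonies separately. Next, segment Hoechst by itself, keeping small fragments, and attach each piece to the body containing it. Classify every cell's nucleus as intact, fragmented or undetectable.

For each gel, give the cell total, the fragmented fraction and f = cells without detectable nuclei / all cells. Average the total nuclear size per cell only where there is signal, and always quote f with it.

Check every condition against blinded hand counts of bodies. If f rises with dose, inspect the full stacks and try lamin staining after fixation, because poor dye uptake or quenching could also hide a nucleus.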